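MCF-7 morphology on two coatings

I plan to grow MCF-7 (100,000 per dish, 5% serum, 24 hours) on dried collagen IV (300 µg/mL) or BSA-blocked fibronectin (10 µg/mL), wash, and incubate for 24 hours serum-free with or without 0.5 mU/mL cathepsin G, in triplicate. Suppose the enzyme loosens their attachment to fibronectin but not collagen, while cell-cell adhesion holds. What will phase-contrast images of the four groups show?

The shape of an MCF-7 colony reflects a balance between grip on the substrate, which spreads the cells, and E-cadherin contacts, which pull them together. If the first weakens while the second holds, the cells should retract toward one another and pile up.

I did consider whether the other materials could mask that. Serum contains cathepsin G inhibitors, but your wash and serum-free incubation should remove most of them. Serum also supplies vitronectin, which could offer an alternative foothold during plating, but BSA blocking limits its adsorption on the fibronectin dishes and leaves little else for loosened cells to grip. The thick, dried collagen layer differs from the fibronectin coating in amount as well as identity, which limits what you can say about why it resists the enzyme, but does not change the expected images.

Dying cells could also round up and clump on one coating. To explain the pattern, death would have to be extensive and specific to fibronectin plus enzyme. MCF-7 cells generally tolerate 24 hours without serum, and retained cell-cell contacts help them survive reduced anchorage, so that is unlikely. Your enzyme-free dishes will show any effect of starvation on either coating. Death would also tend to give shrunken cells, ragged clusters and debris, which look different from smooth, compact aggregates.

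You should see flat, spread, cobblestone islands on both coatings without enzyme, and much the same on collagen IV with cathepsin G. Fibronectin with cathepsin G should be the one distinct group, with cells drawn into compact, rounded, phase-bright multicellular clumps or spheroids, indistinct cell borders and bare surface between them. Some clumps may be loosely tethered or floating, so photograph the dishes before any further rinse or medium change.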